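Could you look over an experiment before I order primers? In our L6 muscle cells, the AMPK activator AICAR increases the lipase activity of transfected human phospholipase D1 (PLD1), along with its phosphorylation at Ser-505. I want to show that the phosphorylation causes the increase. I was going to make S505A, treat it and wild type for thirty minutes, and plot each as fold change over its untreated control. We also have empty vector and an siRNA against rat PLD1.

A mutant's failure to respond tells you about phosphorylation only if the enzyme still works at rest. S505A reportedly has no basal lipase activity, so it could give you a flat response whatever AICAR does, and plotting only fold changes would conceal the reason. Here is what I would do.

First, order primers for S505Q. Glutamine cannot accept the phosphate, and at this position it preserves basal activity. The alanine failure is thinly documented and unexplained, so keep S505A alongside if you want to check it. At any untested serine, I would make both from the start, because similarity of side chains does not guarantee function.

Second, measure untreated cells carrying mutant (M), wild type (W) and empty vector (V), and confirm equal PLD1 construct expression by blot. Work out (M − V)/(W − V). Without subtracting V, the cells' own lipase could make a dead construct seem active. If that background swamps the signal, use your siRNA, making sure the human constructs resist it.

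Third, commit to a mutant before looking at its AICAR response. This decision matters most. You want a fraction close to one, judged against your replicates, and should drop anything close to zero. If neither retains activity, these constructs cannot separate regulation from loss of function.

Fourth, run the chosen mutant and wild type with and without AICAR. Plot absolute activities as well as fold changes. Verify that AMPK still switches on and that phosphorylation of the mutant falls. With those checks passed, a normal baseline and a missing rise support your hypothesis.

Finally, add catalytically inactive PLD1 and S505E. The inactive enzyme shows what total loss does to a downstream readout such as glucose uptake, whereas your chosen mutant should look like wild type at rest. Glutamate may mimic the phosphate, so high activity without AICAR would strengthen your case.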